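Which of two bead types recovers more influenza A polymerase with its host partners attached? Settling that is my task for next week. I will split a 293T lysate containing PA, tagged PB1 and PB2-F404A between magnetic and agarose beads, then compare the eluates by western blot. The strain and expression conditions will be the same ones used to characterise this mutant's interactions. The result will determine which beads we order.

Most people would simply divide the lysate, run both purifications and choose the better yield over background. Thinking it through, that is right here.

I pause only because F404A is described as a cap-binding mutant. Its neighbour in that category, F363A, can lose most of its association with RNA polymerase II despite assembling properly, which would make it poor bait and muddle any claim about caps. But F404A retains that association in this strain under these conditions. Its uncertain cap-binding defect has no bearing on a purchase, and both bead types will see identical complexes anyway. I need no binding assay or reporter test.

I will harvest at 42 h, give each resin equal lysate, match the washes and elution volumes, and process mock lysate alongside. PB2 will report trimer recovery, and serine-5-phosphorylated Pol II will serve as my host partner.

I am keeping F404A as the bait and ordering whichever beads reproducibly recover more of both with a clean mock lane.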